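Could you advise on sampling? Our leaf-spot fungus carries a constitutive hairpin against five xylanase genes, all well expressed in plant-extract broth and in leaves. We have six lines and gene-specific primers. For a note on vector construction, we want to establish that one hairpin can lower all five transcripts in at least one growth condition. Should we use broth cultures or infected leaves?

You would be testing a tool's reach in one setting when there are others. That misleads when the result is carried elsewhere, because whatever escapes there is counted as affected. In cultured cells given several plasmids, for instance, one visible marker overcounts the cells expressing them all. With hairpins like yours, genes silenced in broth can recover in leaves, or even exceed wild type.

Your claim, however, needs only one condition. If all five transcripts fall in broth, the hairpin can lower all five, and escape in leaves could not undo that answer.

Use broth. Grow the lines beside wild type and an empty-vector control in triplicate, measure each target with primers outside the hairpin fragments, and name the medium in your note.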